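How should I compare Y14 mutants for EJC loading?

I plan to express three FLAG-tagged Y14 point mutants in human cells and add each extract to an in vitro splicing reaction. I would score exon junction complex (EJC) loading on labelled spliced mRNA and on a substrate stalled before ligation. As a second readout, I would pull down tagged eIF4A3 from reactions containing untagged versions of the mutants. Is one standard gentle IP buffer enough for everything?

Best answer: Use two. Your eIF4A3 readout is the vulnerable one, because in gentle buffer that bait recovers stalled RNA even without an EJC site. A band could make a defective mutant look competent.

Having 1% Empigen BB in the binding step and all washes abolishes that signal. Wild-type eIF4A3 and Y14 both still recover RNA with a deposited complex, and neither needs UV crosslinking. A mutant complex might be less tolerant, though, so an empty Empigen lane alone would not establish failed loading.

Add the proteins before splicing, then divide each reaction between gentle buffer with and without Empigen. Include wild-type Y14, tag-only extract and a stalled RNA with a 15-nucleotide first exon. Load complete pulldowns next to 12% of their inputs and work out (pulldown − tag-only background) ÷ input signal × 0.12.

Score site-dependent recovery in Empigen as stable loading. If a tagged mutant recovers spliced mRNA only in gentle buffer, call its association detergent-sensitive. Reserve "no detectable loading" for mutants that fail in both buffers while wild type works.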